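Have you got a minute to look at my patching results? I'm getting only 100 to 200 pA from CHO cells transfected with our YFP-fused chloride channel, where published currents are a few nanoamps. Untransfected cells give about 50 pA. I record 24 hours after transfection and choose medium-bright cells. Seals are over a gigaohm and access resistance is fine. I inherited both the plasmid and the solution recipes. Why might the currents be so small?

My first suspect is the inherited solutions, since many chloride channels need something specific to open. Compare your recipes and voltage protocol with the published ones, including chloride and pH. For example, TMEM16A needs roughly micromolar free calcium for strong activation, which excess EGTA removes, while CFTR needs MgATP and PKA stimulation.

Next is the plasmid, which may carry a mutation or a disruptive tag. Send it for whole-plasmid sequencing now. Poor surface delivery comes third, so look for YFP trapped in the ER, and try brighter cells at 48 hours.

Your quickest test is to patch one transfection with both your solutions and freshly made published ones, using a blocker to confirm the current is your channel's. If currents stay small and the sequence is right, cotransfect untagged channel with separate GFP.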